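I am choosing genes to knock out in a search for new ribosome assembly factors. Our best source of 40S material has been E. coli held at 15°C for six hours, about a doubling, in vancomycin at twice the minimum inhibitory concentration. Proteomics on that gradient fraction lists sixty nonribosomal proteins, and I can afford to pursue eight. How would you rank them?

Hold off on ranking, because that fraction may contain damaged ribosomes. Lengthy cold vancomycin treatment can create a peak where 50S precursors sediment, so your proteins could be bystanders. Lysis is suspected but unestablished, so check for falling turbidity and escaped RNA.

Give [14C]-uridine with the drug and compare against vehicle at five minutes, one hour and six hours. Require early appearance, immature 23S rRNA with known assembly factors, and transfer of label into mature ribosomes after washout and an unlabeled chase. If the particle fails, choose your eight from a source that passes.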